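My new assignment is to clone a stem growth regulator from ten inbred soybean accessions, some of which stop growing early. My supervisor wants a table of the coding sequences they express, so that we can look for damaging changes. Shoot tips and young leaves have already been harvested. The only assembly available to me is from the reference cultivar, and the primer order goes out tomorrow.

I must order two non-overlapping forward primers and use both on all ten accessions from day one. One will sit just ahead of the start codon, and the other higher in the 5′ untranslated region (UTR). They go into separate reactions with a shared 3′ UTR reverse primer.

With just one, my table might simply record which transcript amplifies best. Even an inbred plant can have duplicate first exons feeding the same downstream exons, and different leaders can let a minor transcript take over the PCR. I could get a clean, repeatable majority and overlook the main protein. Nobody knows how common that is, but changing the primer is a cheap check.

Tonight, before fixing the sites, I will scan the reference for additional exon copies across many kilobases upstream. Even perfect duplicates matter, as they may have diverged in my accessions.

At the bench I will process tips and leaves independently, in case they use different copies, and clone everything amplified, whatever its length. Roughly twelve clones per reaction will do initially. Catching a form that makes up a fraction f of the product with 95% probability takes ln(0.05)/ln(1−f) clones, so one at a tenth needs 29. No amount of colony picking will undo unequal amplification, though.

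Each reaction gets its own count, with coding variants listed alongside their UTRs. An odd clone with a distinctive leader could be another copy, so I will check the companion reaction before discarding it.

An accession gets one entry only if both primers back it and no rival recurs, splice variants aside. Even then a very different copy could be hidden. For the rest, I will sequence the genomic region, upstream DNA included, trace each message to its copy or allele, and enter every verified form.

Afterwards I can survey copies by specific genomic PCR and verify absences by sequencing. Abundance claims will need 5′ RACE from a shared exon, and suspected inactive genes will need complementation, since an intact reading frame does not guarantee activity.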